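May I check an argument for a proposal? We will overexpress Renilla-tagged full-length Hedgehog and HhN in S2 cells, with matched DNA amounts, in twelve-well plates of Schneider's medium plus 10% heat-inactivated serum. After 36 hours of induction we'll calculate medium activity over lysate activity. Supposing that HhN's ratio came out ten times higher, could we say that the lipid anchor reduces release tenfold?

Your two constructs share a medium, but they don't ask the same things of it. If only one contender depends on a scarce nutrient, it will look inherently worse. For instance, sucrose seems inferior to broth for growing bacteria on filter carbon in flasks of groundwater, where minerals run short. In flowing columns the order flips, probably because the water replenishes them.

Full-length Hedgehog is your dependent contender. It must react with cholesterol to cleave and gain its anchor, and the cells can get that cholesterol only from serum. HhN bypasses the step. Any uncleaved precursor inflates your denominator, so you would overstate retention. If half the lysate signal were precursor, release of the mature form would read about twofold too low.

Standard complete medium can leave this reaction undersupplied, and adding cholesterol raises full-length processing and secretion but not HhN secretion. Write in 1× water-dispersible cholesterol for both constructs, beginning after transfection and included in every change of medium through induction. Measure the processed fraction by blotting, and divide the full-length ratio by it as a rough correction. Since the constructs also traffic differently, report the remaining gap as a difference in secretion, with the dose and processed fraction, and don't call it anchor strength.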